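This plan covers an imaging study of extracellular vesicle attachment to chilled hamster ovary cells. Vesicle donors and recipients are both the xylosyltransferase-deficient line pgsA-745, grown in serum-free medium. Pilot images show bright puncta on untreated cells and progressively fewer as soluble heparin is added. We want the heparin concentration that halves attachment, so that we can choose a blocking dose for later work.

Set exposure on untreated wells with ordinary headroom, then fit background-subtracted fluorescence per nucleus against log heparin concentration and read off the dose that halves binding. Room for a several-fold gain matters when heparan sulfate is being removed, since it can obstruct even vesicles that heparin blocks. That effect varies between laboratories and needs checking by digestion wherever the chains exist. However, pgsA-745 cells cannot build those chains, so neither surface has this barrier to lose. The standard inhibition curve answers our question, with a routine check for saturated pixels.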